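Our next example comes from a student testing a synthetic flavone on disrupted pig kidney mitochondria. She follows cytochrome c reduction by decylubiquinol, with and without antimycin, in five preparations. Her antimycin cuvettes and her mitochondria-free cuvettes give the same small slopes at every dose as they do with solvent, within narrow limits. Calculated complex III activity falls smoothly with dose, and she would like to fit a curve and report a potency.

Should we let her? Think about when a subtracted rate can fool you. Some compounds, including many polyphenols, exchange electrons with the assay's substrates. They can push up the rate in the antimycin cuvette while the total stays where it was. The difference shrinks, and you announce an inhibitor without having demonstrated one, even though your blanks contained the right dose. In that situation, you put the total and insensitive rates beside their difference and ask which one moved.

Now look at what she already has. Her antimycin slopes are level across the whole range, and they are measured precisely. The flavone also does nothing in the cuvettes without mitochondria. The change in activity equals the change in total minus the change in background, and that last term is essentially zero. Her loss must therefore come from the total rate, which is what we expect of inhibition.

So yes, she goes ahead. She subtracts in the ordinary way, fits the dose-response curve and, if her doses span it, reports the half-maximal inhibitory concentration with its uncertainty across preparations.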